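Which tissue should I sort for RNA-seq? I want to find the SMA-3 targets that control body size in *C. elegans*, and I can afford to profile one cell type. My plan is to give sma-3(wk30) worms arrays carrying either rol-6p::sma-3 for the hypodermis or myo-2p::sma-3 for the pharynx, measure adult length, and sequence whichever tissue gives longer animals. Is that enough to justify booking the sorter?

That screen could send your whole budget to the wrong tissue. Although the rol-6 promoter works in the hypodermis, rol-6p::sma-3 arrays can leave these mutants short. The same construct improves rescue when pharyngeal constructs accompany it, so a solo failure cannot eliminate the hypodermis.

Make elt-3p::gfp::sma-3 (pCS223) your first hypodermal test, injected at 5–50 ng/μL. In wk30, expect partial rescue, roughly a fifth over non-transgenic siblings. Measure at 96 and 120 hours after egg laying at 20°C, since the mutants develop slowly.

Labs get different results with these drivers, so also compare rol-6, elt-3 and the native promoter on one cassette, with equal doses, the same marker and several healthy lines apiece. Keep rol-6 if it rescues. If it fails, co-inject it with myo-2p::sma-3 and marg-1p::sma-3 and look for extra length over that pair alone. If even the native construct fails, repair the cassette or array first.

Book the sorter after these tests, and keep the hypodermis on your shortlist if it adds length either alone or in combination.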